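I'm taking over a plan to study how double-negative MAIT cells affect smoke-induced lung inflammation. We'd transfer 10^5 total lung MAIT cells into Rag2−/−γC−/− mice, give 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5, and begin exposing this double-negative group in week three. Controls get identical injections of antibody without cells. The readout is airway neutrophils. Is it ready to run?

Most people would ask whether the antibodies themselves affect neutrophils, but the matched controls cover that. What bothers me is that the group gets its name from a brief depletion followed by a long spell of proliferation. An antibody's specificity says which cells it binds, without promising that their kind will be absent from the expanded population.

Here the supposedly absent cells are CD4+ and CD8+ MAIT cells. Anything they did to neutrophils would go into our paper as a double-negative function.

This regimen actually rids the graft of conventional T cells while leaving lung MAIT frequency and the three-way subset split close to normal. How the MAIT cells persist is an open question, but the plan needs changing regardless.

I'll sort tetramer-positive, CD4-negative, CD8-negative cells for the double-negative arm and relabel the existing arm as total MAIT. Both will keep the two intraperitoneal doses, purely as cleanup. At two weeks or later, before any smoke, I'll check all three subsets in spare recipients, making sure leftover antibody isn't blocking the stains.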